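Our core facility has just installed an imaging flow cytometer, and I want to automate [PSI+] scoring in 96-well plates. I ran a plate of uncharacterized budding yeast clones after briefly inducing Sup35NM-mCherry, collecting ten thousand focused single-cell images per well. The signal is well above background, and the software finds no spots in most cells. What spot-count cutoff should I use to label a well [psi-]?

No cutoff can be trusted on this plate, because Sup35NM-mCherry leaves most cells without spots even in known [PSI+] strains. The fusion is probably cleaved, leaving less intact protein to label aggregates and filling the cytoplasm with fluorescent fragments. That happens before a cell reaches the detector, so collecting more images only makes the wrong answer more precise.

Mark the spotless wells as unresolved and rerun them with Sup35NM-GFP. Sup35NM-TagRFP-T is an alternative if the green channel is taken. On each plate, reserve wells for established [PSI+] and [psi-][pin-] strains carrying that same construct. Use the briefest induction that produces obvious spots in the positive wells.

Build your spot mask from those controls, check it against the image gallery, and place rings and rods in their own class because they suggest fresh aggregation. Set the cutoff between the controls' fractions of spotted cells. Reject negative calls from any plate whose positive wells look diffuse. Finally, check the classifier's calls by testing for SDS-resistant Sup35 on semi-denaturing agarose gels.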